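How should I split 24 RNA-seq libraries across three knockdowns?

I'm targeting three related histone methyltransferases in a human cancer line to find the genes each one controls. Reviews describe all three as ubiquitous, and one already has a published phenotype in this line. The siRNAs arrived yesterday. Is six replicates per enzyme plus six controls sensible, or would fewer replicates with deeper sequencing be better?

First confirm that your stock expresses all three. NSD1 is also widespread and has published phenotypes in HepG2, yet its mRNA there is roughly 1% of TBP or lower. An arm like that probably buys only off-target hits and noise, however deeply you sequence.

Compare each target with TBP in control RNA-seq, distrusting anything below about 1 per million of the protein-coding total. Then do RT-qPCR and westerns on your cells beside a positive line. Keep any target whose correctly sized band disappears on knockdown. Drop undetectable ones and use their libraries for independent siRNAs.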